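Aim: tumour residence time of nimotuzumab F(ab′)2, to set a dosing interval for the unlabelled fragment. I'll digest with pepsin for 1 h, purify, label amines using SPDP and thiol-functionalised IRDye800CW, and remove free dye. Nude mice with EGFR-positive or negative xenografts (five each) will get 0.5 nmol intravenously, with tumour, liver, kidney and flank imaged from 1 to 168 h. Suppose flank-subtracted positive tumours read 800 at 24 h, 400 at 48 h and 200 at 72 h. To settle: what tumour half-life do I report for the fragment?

Your readings halve every 24 hours, so the arithmetic is simple. If the resulting dosing interval proved wrong, I would trace it to the assumption that the dye stays with the fragment. SPDP reacts with a thiol-bearing dye to form a disulfide, which is a cleavable bond. It can exchange with plasma thiols, including that of albumin, and can be reduced in tissue and after receptor-mediated uptake. Released dye may wash out while the fragment remains, or travel on another protein.

Your controls would miss this. Removing free dye establishes purity only before injection. Positive tumours would still outshine negative ones because targeting occurs before much of the cleavage, and flank subtraction cannot correct for label lost within the tumour. Kidney and liver signals would look like ordinary clearance.

To matter, cleavage need only occur on a timescale of days, which is quite likely for an unhindered disulfide in vivo. As a rough illustration, independent loss rates add, so label loss with a 48-hour half-life would make a true 48-hour residence half-life appear to be 24 hours, still with a perfect exponential curve. There is also an opposing error, since dye retained in cells after the fragment is degraded continues to fluoresce. With this linker I would lean towards underestimated residence, but these readings cannot separate the processes.

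Report 24 hours only as the apparent half-life of tumour fluorescence for this disulfide-linked conjugate between 24 and 72 hours. You cannot assign it to the fragment or set the dosing interval from it. Relabel through a stable bond, such as the amide from IRDye800CW NHS ester, at about one dye per fragment, and check stability in plasma at 37 °C by non-reducing gel. Then repeat the time course, measuring intact fragment in tumours at several times, since even a stably attached dye can outlast its protein.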